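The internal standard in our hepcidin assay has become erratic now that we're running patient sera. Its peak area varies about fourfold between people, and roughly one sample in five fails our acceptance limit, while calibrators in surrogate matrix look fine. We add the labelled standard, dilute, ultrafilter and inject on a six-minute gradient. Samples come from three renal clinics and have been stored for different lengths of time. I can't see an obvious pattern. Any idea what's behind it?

My best bet is variable loss at the ultrafiltration step. Hepcidin sticks to membranes and plastic and partly binds serum proteins, so recovery can vary between patients while a surrogate matrix behaves well. Ion suppression comes a close second, because renal sera carry retained solutes that pass the filter and can coelute on a short gradient.

To separate them, take three failing sera, three passing sera and the surrogate. Spike the standard into one aliquot before filtration and another afterwards, and compare with neat standard at the same final concentration.

- If only the spike before filtration is low, it's recovery. Replace the filter with solid phase extraction. Start with 100 µL of serum, equilibrate with the standard for 15 minutes, acidify, and load onto a polymeric reversed phase plate. Wash with 5% methanol and elute with about 60% acetonitrile containing 0.1% formic acid into low-bind plastic.
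- If both spikes are low, it's suppression, and diluting the extract fivefold should improve the dilution-corrected response. Flatten the gradient around hepcidin, lengthen the column wash, and use weak cation exchange extraction if that isn't enough.
- If both look fine initially but fall on reinjection hours later, suspect adsorption or oxidation in the vial. Use low-bind vials, a cooled autosampler and about 20% acetonitrile with acid, provided the peak shape holds.

If extraction plates aren't an option, precipitation with an equal volume of 4% trichloroacetic acid is a cheap fallback, though you should check recovery.

Storage time is a less likely explanation because the standard goes in fresh, although it can lower the patients' own hepcidin. Plot standard area against clinic, tube type, creatinine, storage time and injection order, as a pattern may only emerge that way.

I wouldn't widen the acceptance limit or report the failures yet. The ratio may still be correcting properly, but show that with spike recovery and dilution linearity in at least six patient sera, then run pooled renal serum QCs in every batch.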